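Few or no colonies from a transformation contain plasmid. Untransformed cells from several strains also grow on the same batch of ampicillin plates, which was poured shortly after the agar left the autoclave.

The plates aren't selecting, most likely because the ampicillin was added while the agar was hot enough to degrade it. Untransformed cells then grow and swamp the real transformants.

Discard the batch. Cool fresh agar to 50 to 55 °C, ideally in a water bath, add ampicillin to 100 µg/mL, mix and pour. Use newly made stock, since a degraded stock or a dosing mistake is the next likeliest cause. Store the plates at 4 °C and use them within about a month.

Streak an untransformed strain and a known resistant one on the new batch. Only the resistant one should grow. If both do, replace the ampicillin powder or use carbenicillin.

Then repeat the transformation with a no-DNA control. If the DNA was precious, replica plate the original colonies onto good plates to recover any transformants.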